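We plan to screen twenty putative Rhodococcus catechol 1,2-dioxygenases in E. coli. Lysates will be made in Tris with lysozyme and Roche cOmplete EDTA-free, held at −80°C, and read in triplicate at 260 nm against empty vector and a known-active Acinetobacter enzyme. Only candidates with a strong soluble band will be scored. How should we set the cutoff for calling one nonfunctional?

Poor expression is the obvious concern, but your soluble-band requirement handles it. What troubles me is that one control vouches for twenty different proteins after storage, which favours whichever is toughest or most easily detected. Stored parasite spores can pass a test on their favourite worm host yet fail on less susceptible species, probably because they have weakened.

Your control could likewise pass while real enzymes fall below any cutoff. Freezing inactivates one yeast homologue, and your cocktail almost completely suppresses it too, through an unidentified mechanism. Whether yours respond that way needs checking.

First, split fresh pellets of several candidates, lyse with and without cocktail, and assay immediately with 0.5 mM catechol. Confirm any difference by adding cocktail back. Then set the cutoff from the scatter of fresh empty-vector rates, and retest every negative in unfrozen, inhibitor-free lysate before invoking iron loading or misannotation.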